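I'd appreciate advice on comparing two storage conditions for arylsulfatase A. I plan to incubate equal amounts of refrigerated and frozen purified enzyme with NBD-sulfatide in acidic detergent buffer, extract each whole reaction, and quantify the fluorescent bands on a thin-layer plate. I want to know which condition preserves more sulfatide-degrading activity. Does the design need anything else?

Your design is sound. Substrate delivery becomes a concern when NBD-sulfatide has to reach an enzyme inside living cells. Deficient mouse astrocytoma cells, for example, pick up three to four times as much label with FuGENE HD as with albumin. Cultures also give you two fractions to think about, and human fibroblasts show much stronger product signals in their medium.

Your enzyme is purified and meets the lipid directly in detergent. There is no uptake step for a transfection reagent to improve, and extracting the entire reaction leaves no medium behind.

Keep the substrate, detergent, pH and temperature identical between tubes, and include a blank without enzyme. Take several time points so that you can work where product rises linearly. Run NBD-sulfatide and NBD-galactosylceramide standards beside the samples. Calculate conversion as the galactosylceramide signal divided by the sum of both bands, then subtract the blank.

Go ahead in your detergent buffer, and choose the storage condition with the higher conversion per minute per microgram of enzyme.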